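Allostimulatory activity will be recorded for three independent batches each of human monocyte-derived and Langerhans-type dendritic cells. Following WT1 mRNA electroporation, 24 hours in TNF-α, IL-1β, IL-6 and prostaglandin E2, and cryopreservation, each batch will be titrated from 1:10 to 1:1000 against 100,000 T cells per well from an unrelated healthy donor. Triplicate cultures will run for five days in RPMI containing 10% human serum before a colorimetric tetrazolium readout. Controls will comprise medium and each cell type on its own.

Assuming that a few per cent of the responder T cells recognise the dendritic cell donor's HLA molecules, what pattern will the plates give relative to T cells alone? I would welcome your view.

In a mixed leukocyte reaction, T cells recognise foreign HLA directly on dendritic cells, which also supply costimulation through CD80 and CD86. Tetrazolium reduction then reports the number and metabolic activity of living cells. A few per cent of 100,000 responders is a few thousand cells, and roughly four or five divisions would turn these into tens of thousands of blasts, each much more active than a resting lymphocyte. The response depends on the HLA mismatch and says nothing about WT1 presentation.

Could freezing cells that have already been electroporated leave them too damaged to stimulate? It would have to disable nearly all of them, whereas cytokine-matured dendritic cells generally retain their HLA and costimulatory molecules after thawing. Even losing a third would only turn 1:10 into 1:15, a small shift within a hundredfold titration, and both types undergo the same handling. It will not change the pattern.

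Both dendritic cell types should therefore give absorbance clearly above T cells alone, in a dose-dependent manner. The signal should be strongest around 1:10, with 10,000 dendritic cells per well, weaker at 1:100, and close to baseline at 1:1000, where the response to just 100 stimulators is hard to resolve colorimetrically. T cells alone will give a low resting signal, and the non-dividing dendritic cells alone a small one that can be subtracted. Batches will vary in magnitude, but all should show this allostimulatory curve.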